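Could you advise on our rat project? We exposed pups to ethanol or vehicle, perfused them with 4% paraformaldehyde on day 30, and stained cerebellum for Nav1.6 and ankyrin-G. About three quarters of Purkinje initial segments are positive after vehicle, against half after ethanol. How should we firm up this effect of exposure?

Restain before claiming any reduction. Paraformaldehyde or a weak antibody can hide channel unequally between groups, so better detection could erase your whole effect.

Pilot Nav1.6 antibodies and dilutions on vehicle rats perfused with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Postfix overnight, cryoprotect and cut 20 µm sections. Aim for labeling of nearly every control segment, then process both groups that way.

Add Kv1.2 to reveal the basket cell pinceau around each Purkinje initial segment, because ankyrin-G is too abundant in the granule layer for easy identification. Make sure ethanol has spared the pinceaux. Each rat's score is 100 × Nav1.6-positive segments / Kv1.2-identified segments. A gap that persists with nearly complete control labeling deserves follow-up.

This advice rests on limited mouse evidence, so verify the landmark and control labeling in your rats. How much glyoxal helps independently of the antibody is unknown. You can find out by varying only the fixative.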